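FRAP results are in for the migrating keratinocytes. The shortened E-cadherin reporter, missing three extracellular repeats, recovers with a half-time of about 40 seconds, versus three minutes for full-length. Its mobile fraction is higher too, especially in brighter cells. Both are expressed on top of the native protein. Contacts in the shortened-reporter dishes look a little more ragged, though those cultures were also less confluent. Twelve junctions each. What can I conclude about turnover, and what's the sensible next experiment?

The shortened reporter recovers faster, but you can't yet conclude that native E-cadherin or junctions turn over faster. Removing three repeats probably impairs adhesive binding, leaving more reporter free to diffuse. Higher mobility in brighter cells fits an excess unanchored pool. The ragged contacts could reflect either lower confluence or a dominant-negative effect, since the tail, if intact, can compete for catenins.

I'd next run a matched comparison:

1. Plate both reporters and untransfected cells at equal confluence, with the same calcium and time since migration began. Use dim cells of overlapping brightness, guided by plotting your existing recovery values against intensity.
2. Repeat FRAP with two bleach lengths, such as 1.5 and 3 µm. Diffusion-limited recovery should slow roughly fourfold, whereas exchange-limited recovery should barely change. Record for 15 minutes to avoid underestimating the full-length plateau.
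3. Collect 10 to 15 junctions per condition in each of three independent experiments, treating experiments as your replicates.
4. Stain sister dishes with an antibody recognizing the deleted region. Reduced native E-cadherin or ragged contacts in shortened-reporter cells at matched density would indicate interference.

If the shortened reporter interferes and still has its tail, replacing the tail with the fluorescent protein should remove the competition for catenins. That version would suit localization only, and may not follow native E-cadherin in keratinocytes, so check it with the same stain.

If your aim is normal turnover, use dim full-length reporter, or an endogenous knock-in if recovery still depends on expression.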